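To find herbicide-resistant versions of a plant enzyme, people make yeast depend on it and look for growth. I note that acid boosts some herbicides and blunts others, probably partly through uptake, so a common medium can make a susceptible enzyme look resistant.

My other reading concerns indole protecting Pseudomonas from an antibiotic. Mutations can move the protective concentration, so a mutant given the wild type's dose may wrongly seem beyond protection. Both verdicts depend on where the default falls within each candidate's working range.

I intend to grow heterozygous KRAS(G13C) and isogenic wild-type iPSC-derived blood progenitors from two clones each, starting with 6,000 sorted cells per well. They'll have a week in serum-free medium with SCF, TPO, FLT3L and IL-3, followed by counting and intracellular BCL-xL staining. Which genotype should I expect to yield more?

I too have one default for two candidates, with cytokines in place of acidity or indole. The reading can't tell me who wins. What is known of these cells points to wild type: mutants can yield less with IL-3, despite surviving and cycling better in SCF plus FLT3L. I could overlook their advantage entirely.

Results conflict between labs, so I'll check. Unlike the indole case, this calls for changing ingredients. Beside the full cocktail I'll run SCF plus FLT3L with and without IL-3, comparing bead counts, EdU and Annexin V/7-AAD across independent differentiations. Even if surviving mutants stain brightly for BCL-xL, I'll claim better survival only where the death assay shows it.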